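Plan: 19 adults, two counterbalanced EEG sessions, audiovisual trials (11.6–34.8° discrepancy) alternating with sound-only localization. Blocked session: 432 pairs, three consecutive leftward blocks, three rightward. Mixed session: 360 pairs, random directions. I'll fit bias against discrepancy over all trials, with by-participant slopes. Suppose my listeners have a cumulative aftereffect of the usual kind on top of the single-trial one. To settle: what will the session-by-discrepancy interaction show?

If this experiment missed a real cumulative effect despite clean counterbalancing, I would look first at the decision to pool all trials. The blocked session includes early trials before recalibration has built up, and trials after the reversal when the old shift is still unwinding. Both pull its slope towards the mixed session's.

However, you have 216 consecutive pairs in each direction, and the usual cumulative aftereffect develops substantially over tens of exposures. As a rough estimate, if 20 to 50 pairs per direction contributed nothing, you would still retain about 75–90% of the plateau effect. The reversal costs somewhat more, but erasing the difference would require adaptation to take about as long as the whole run. That is unlikely for the effect you are assuming.

The other place I would look is the mixed session, since accumulation does not switch off there. With random directions, though, the earlier history is essentially uncorrelated with the latest discrepancy. It adds scatter without systematically raising the slope. In the blocked session, history and the latest discrepancy share a sign, so the accumulated shift loads onto the slope. This survives subtracting each listener's mean response per location, provided you take that mean across both directions. Centring within each block would remove the effect, but your plan does not call for that.

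You should therefore see a session-by-discrepancy interaction, with bias following the visual offset in both sessions and a steeper positive slope in the blocked one. With mixed as the reference and discrepancy coded as visual minus auditory position, the interaction coefficient will be positive. The mixed slope estimates the single-trial aftereffect, and the extra blocked slope reflects the cumulative contribution averaged over the session, slightly understating its plateau. The all-trials fit is suitable as planned.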